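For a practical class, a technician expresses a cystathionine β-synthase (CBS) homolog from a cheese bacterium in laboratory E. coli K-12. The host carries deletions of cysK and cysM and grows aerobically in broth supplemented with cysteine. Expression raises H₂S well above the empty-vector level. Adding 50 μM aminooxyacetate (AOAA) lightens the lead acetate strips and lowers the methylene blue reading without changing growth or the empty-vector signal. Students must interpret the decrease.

**Question 1. Could blocked sulfide consumption be distorting this result?**

That problem arises when cells contain the cysteine synthases CysK or CysM, which often appear as CBS hits. They consume sulfide, and AOAA can raise release, probably by inhibiting that consumption. This host lacks both genes, and the introduced protein increases sulfide, so it behaves as a producer. The usual interpretation applies.

**Question 2. How should students calculate the effect?**

They should convert methylene blue readings to sulfide with a standard curve and divide by cell density. From each expression culture, they subtract the empty-vector value for the same treatment. Fractional inhibition is then 1 − (corrected AOAA value / corrected untreated value). Independent cultures provide the uncertainty, and unsaturated strips give a visual check.

**Question 3. What should they conclude?**

AOAA inhibits the sulfide production that depends on the introduced enzyme. Unchanged growth and an unchanged vector control argue against fewer cells or reduced host production as explanations. Students can report the decrease and proceed to an ordinary dose titration.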